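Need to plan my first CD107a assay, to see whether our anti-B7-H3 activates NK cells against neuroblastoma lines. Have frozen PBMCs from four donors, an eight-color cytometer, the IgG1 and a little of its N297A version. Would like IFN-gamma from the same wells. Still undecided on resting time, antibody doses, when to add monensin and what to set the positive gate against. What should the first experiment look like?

I'd pilot two donors against one line with confirmed high B7-H3, using a five-hour coculture.

1. Rest thawed PBMCs overnight at 2 million/ml in complete RPMI without IL-2, which raises background.
2. Plate 500,000 PBMCs with 100,000 targets in 200 µl in duplicate U-bottom wells. Use the IgG1 at 1, 10, 100 and 1,000 ng/ml, and the scarce N297A at the top dose only.
3. Include PBMCs alone, PBMCs plus antibody, cocultures without antibody and with irrelevant IgG1, and K562 or PMA/ionomycin as a positive control.
4. Add anti-CD107a at the start. After one hour, add 2 µM monensin to preserve its signal and 5 µg/ml brefeldin A to retain IFN-gamma.
5. Four hours later, stain for viability, CD45, CD3, CD56, CD14 and CD16, then fix, permeabilize and stain for IFN-gamma.

Collect at least 5,000 live, CD45-positive, CD56-positive cells lacking CD3 and CD14. CD45 matters because neuroblastoma expresses CD56. Don't gate on CD16, which is shed on activation.

Set positive gates on PBMCs alone, checked with fluorescence-minus-one controls, then measure the antibody effect above each donor's no-antibody coculture. Treat N297A as a comparison, since it may retain some activity at high doses.

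If responses are weak, try 100 U/ml IL-2 overnight and extend to 10 µg/ml before expanding to all four donors and the other lines.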